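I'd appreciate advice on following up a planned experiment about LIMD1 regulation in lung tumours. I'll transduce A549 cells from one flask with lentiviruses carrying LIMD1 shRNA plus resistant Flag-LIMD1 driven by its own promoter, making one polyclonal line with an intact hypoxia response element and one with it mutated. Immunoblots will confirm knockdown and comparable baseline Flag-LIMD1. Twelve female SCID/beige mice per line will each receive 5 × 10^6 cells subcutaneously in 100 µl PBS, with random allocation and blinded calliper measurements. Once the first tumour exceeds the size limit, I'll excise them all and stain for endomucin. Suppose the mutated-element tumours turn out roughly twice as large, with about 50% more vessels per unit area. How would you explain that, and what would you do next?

LIMD1 scaffolds the prolyl hydroxylases and VHL to promote HIF-1α degradation, while HIF induces LIMD1 through the response element. Mutating that element should preserve baseline expression but remove the feedback when oxygen falls.

Your result would fit loss of that brake: as the tumours become hypoxic, HIF activity stays higher, driving more VEGF, more vessels and faster growth.

Could the mutant line simply divide faster? That would be a real concern with single clones, but your pools come from one flask, average over many integration sites and have matched baseline LIMD1. A chance growth difference is therefore unlikely, and it would not readily explain 50% more vessels per unit area.

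Next, I would compare Flag-LIMD1, HIF-1α and secreted VEGF-A in both lines over a time course at 1% oxygen. Only the intact line should induce LIMD1, and the mutant should sustain more HIF-1α. In the tumours, measure human VEGFA and other HIF targets. Then test whether HIF-1α knockdown or VEGF blockade narrows the differences in vascularity and size.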